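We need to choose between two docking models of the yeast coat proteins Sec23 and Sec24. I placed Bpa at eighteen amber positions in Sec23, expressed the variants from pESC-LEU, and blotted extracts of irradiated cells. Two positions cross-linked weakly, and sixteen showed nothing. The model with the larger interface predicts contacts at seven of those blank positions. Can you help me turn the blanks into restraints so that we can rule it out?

Those blanks cannot support restraints yet. Your vector contains a leucine tRNA gene reported to suppress Bpa incorporation substantially, so true contacts may have gone undetected.

The gene starts 463 nucleotides before the LEU2 start codon. In empty pESC-LEU, confirm that its HpaI and SfoI sites are unique, delete the intervening segment and religate. Verify the junction and leucine selection, then reclone your variants. Because the evidence is only qualitative, compare one weak positive before and after repair. Return to docking once a known contact cross-links, remembering that Bpa reaches only about 3 angstroms.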